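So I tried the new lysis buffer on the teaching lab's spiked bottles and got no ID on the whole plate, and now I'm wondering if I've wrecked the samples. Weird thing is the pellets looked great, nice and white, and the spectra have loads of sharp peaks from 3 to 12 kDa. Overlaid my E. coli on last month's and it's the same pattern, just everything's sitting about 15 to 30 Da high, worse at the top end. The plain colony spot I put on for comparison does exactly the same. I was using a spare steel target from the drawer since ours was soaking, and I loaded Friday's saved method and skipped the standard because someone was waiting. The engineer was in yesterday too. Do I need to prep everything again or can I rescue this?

Your samples are almost certainly fine, and this is a calibration error. The colony spot shifts too, which clears the buffer. Either the spare target or the engineer's visit could have made Friday's calibration wrong.

Spot fresh standard on that same target, recalibrate, save the calibration and reshoot your existing spots, starting with the colony. Dried spots usually last a day or so if kept dark and dry. If they're spent, respot leftover extract or recalibrate the saved spectra against known E. coli peaks, which is fine for teaching.

If calibration fails or the shift varies across the plate, check that the target is flat and properly seated, then try your usual one. If that fails too, ask the engineer whether the settings changed. Freeze any leftover pellets meanwhile.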